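Every indirect signal has to be produced, and a treatment that changes its production distorts the apparent result.

Consider measuring how well an introduced protein binds chromosomes after the cofactors CBP and p300 are degraded. Their removal can unexpectedly increase the amount of that protein, possibly masking weaker binding. The cofactors then look unnecessary. In general terms, the treatment has a second route to the readout.

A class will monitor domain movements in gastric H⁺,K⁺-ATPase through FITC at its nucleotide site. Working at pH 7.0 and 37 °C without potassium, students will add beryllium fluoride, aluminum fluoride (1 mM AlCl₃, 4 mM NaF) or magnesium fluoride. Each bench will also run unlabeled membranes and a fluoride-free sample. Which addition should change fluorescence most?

These additions also have two possible routes to the reading, through the protein or through its probe, and the instrument sums them.

- Adding aluminum fluoride matches removing the cofactors.
- Conformation matches chromosome binding.
- The dye's light output matches the supply of protein.

The direction doesn't carry over. Extra protein inflates a signal, whereas aluminum fluoride is known to depress this one, possibly by reacting with FITC. Expect its fall to dominate, tempting students to report an extreme conformation.

That fall is apparently nonspecific quenching and must not be read structurally. Both controls overlook it because neither combines dye with complex. Protein supply can be matched between groups, but this quenching can't simply be subtracted, so assign the aluminum state to structural methods or radiolabeled antagonist binding. Have students form true phosphorylated E2P with 5 mM MgCl₂ and 5 mM phosphate (about +8%). They should compare it with 1 mM BeSO₄ plus 4 mM NaF (about +7%) and 5 mM MgCl₂ plus 10 mM NaF (about −8%).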